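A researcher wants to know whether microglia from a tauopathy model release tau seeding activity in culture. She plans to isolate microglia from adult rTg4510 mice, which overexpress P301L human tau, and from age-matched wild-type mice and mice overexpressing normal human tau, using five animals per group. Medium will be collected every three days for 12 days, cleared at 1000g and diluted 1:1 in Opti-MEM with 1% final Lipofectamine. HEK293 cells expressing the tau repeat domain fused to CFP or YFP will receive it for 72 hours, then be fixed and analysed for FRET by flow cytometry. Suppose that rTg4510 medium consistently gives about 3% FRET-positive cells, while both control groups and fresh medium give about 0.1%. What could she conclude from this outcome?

She could conclude that the rTg4510 microglial cultures release tau seeding activity into their medium, whereas neither control culture releases a detectable amount.

The signal is about 30 times background and is consistent across samples. FRET arises when the CFP- and YFP-tagged repeat domains aggregate together, and Lipofectamine delivers seeds efficiently into the cells. Fresh medium shows that the reagent and handling do little alone. The normal human tau group shows that overexpressing human tau in the mouse is not sufficient.

Microglia from diseased brains may secrete more cytokines, so could these produce the signal? They would have to nucleate aggregation in a reporter that stays soluble unless given a template. Cytokines provide no such template, and inflammatory signalling in HEK293 cells is a very unlikely route to a 30-fold rise. Conditioned medium from both controls also sits at the fresh-medium baseline, so ordinary microglial secretions have no effect. Tau seeds, most plausibly acquired from affected neurons before isolation, are the sound explanation.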